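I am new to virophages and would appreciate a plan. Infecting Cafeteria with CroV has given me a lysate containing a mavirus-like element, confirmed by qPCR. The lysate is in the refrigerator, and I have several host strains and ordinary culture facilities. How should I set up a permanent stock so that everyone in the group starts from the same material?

Your permanent stock should be cryopreserved, cloned cells carrying the integrated virophage. Frozen free particles reportedly lose infectivity, and the source host may produce different mixtures on different occasions.

1. Pass the lysate through 0.22 µm filters twice, since one pass leaves CroV behind. Hold it at 4 °C and proceed within two weeks.
2. Select a strain with no inducible virophages. Inoculate it at several doses, with no CroV.
3. Allow a week for integration, subculturing 1 ml into 20 ml every two days.
4. Wash the cells and quantify polymerase B, since integrase also occurs in inactive remnants. Copies per genome equal 2^(−ΔΔCt), where ΔΔCt is polymerase B Ct minus host reference Ct, less that difference in a one-copy calibrator. Otherwise, use standard curves.
5. Take a culture at 0.1–0.3 copies, where most carriers should have a single insertion. Distribute 0.3 cells per 200 µl well over several 96-well plates. Screen by qPCR after a week, expecting a few positives per plate.
6. Freeze positive clones and unmodified host with a protocol you have tested. Refrigerate CroV and renew it every few months.
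7. Thaw a clone, grow it to about 7 × 10⁵ cells/ml, and add CroV at a multiplicity of infection (MOI) of 0.01–0.1. Use replicates because reactivation is erratic, with CroV-infected unmodified host as the negative control.
8. At 90% cell death or more, filter twice and count DNase-resistant genomes. These can overstate infectious particles five- to tenfold.
9. Amplify the low yield once in unmodified host, with CroV at MOI 0.1 and virophage at 0.01 or below, since excess virophage suppresses CroV. Harvest likewise, refrigerate, and use within two weeks.
10. Confirm that multiplication requires CroV, and sequence the product, because a clone usually holds just one variant.

Complete one recovery before sharing vials. Freezing damage, the two-week window and recovery after years are all poorly documented, so test stored material periodically for multiplication.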